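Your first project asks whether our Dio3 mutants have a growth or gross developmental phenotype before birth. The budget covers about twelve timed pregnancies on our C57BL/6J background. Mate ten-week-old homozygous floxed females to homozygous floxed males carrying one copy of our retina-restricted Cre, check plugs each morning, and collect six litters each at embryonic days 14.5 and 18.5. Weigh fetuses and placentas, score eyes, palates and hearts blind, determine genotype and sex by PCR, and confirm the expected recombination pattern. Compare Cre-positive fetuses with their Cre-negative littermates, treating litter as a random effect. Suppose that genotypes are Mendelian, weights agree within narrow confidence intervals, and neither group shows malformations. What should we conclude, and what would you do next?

A normal result is what I would expect from this cross. Dio3 protects the fetus by inactivating thyroid hormone, but our deletion is confined to the retina, leaving the placenta and other tissues to control systemic exposure. I see little reason for body weight, palate or heart to change.

Could the negative be misleading? Dio3 is imprinted, with mostly paternal expression in the fetus, which would matter in a heterozygous design. Here both parents are homozygous floxed, so Cre can remove both copies. An inactive Cre or unexpected germline deletion would undermine the comparison, but confirming the recombination pattern addresses both. The mothers carry no Cre, and littermates share the same maternal environment. Cre toxicity would chiefly complicate an abnormal result, and I have none to explain. Any effect of the floxed allele itself would be shared by both groups, so it is outside this comparison, and nothing here suggests one.

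Twelve litters should give roughly 80 to 90 fetuses. Mendelian ratios at both ages argue against substantial early loss, and narrow intervals with litter accounted for make me fairly confident that we have not missed a meaningful weight difference. With only about twenty mutants per age, I cannot exclude rare malformations. Nor does a normal-looking eye establish a normal retina, since cone survival and maturation would escape gross scoring and unfold largely after birth. Those limits affect how I word the answer, but they leave the question we asked adequately tested.

I would conclude that retina-restricted Dio3 deletion causes no detectable growth or gross developmental phenotype through embryonic day 18.5 on this background, making no claim about Dio3 loss elsewhere. Next I would write it up with the weight differences, confidence intervals and numbers scored, and close the prenatal project without further matings.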